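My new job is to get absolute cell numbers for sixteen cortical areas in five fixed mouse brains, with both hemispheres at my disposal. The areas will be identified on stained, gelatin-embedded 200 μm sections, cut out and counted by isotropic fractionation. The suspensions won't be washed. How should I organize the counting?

Each final number will come from lots of little pieces, all handled individually. A trivial loss, repeated often enough, stops being trivial, and I wouldn't see it happen. With every cortical fragment passing over a blade and forceps, my counts are likely to run low, making these mice look poorer in cells than they are.

Sectioned, microdissected cortex can in fact fall 25-30% short of intact tissue without washes or visible loss, probably for this reason. So I'll section only one hemisphere per mouse and count the other cortex whole, with matching borders and white matter treatment. I'll homogenize each area in 500 μl containing DAPI and sample straight from the homogenizer. Then I'll calculate F as the intact total divided by the regional sum, expecting something near 1.4. Each mouse's areas get multiplied by its own F before I average, and I'll report the raw counts and factors too.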